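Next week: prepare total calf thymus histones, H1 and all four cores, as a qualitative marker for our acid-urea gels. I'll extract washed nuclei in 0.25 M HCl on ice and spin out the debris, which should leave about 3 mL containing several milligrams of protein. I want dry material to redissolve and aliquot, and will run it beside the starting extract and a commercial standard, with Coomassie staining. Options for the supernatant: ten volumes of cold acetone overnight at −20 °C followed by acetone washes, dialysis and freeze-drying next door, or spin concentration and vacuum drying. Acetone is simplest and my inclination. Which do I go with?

A Coomassie-stained acid-urea gel shows where proteins migrate according to charge and size, and roughly how much is present. To serve as a marker, your preparation needs to give recognisable bands for H1 and the four cores. Each must therefore be extracted, precipitate, redissolve and keep its normal mobility.

Extraction is on firm ground, since cold 0.25 M HCl dissolves both linker and core histones while leaving most DNA with the debris. Could acetone then leave one class behind? Histones do differ in how readily they precipitate, but ten volumes overnight in the cold is generous enough to bring down all five as their hydrochlorides. Several milligrams in 3 mL is also concentrated enough to give a manageable pellet. Modest differences in recovery would matter for measuring ratios, but you only need band positions.

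Will the dry material dissolve again? Histone hydrochlorides are readily soluble in water, and the acetone washes remove most of the free acid. Little salt should carry over from washed nuclei to disturb the run. Loss of native folding is irrelevant, because the gel contains urea anyway.

Could the handling shift the bands? Cold, acidic conditions suppress most proteolysis and should preserve the acetylation responsible for much of the fine banding. Acid-labile modifications may be lost, but you are not trying to retain them, and all three options share that extraction.

Is anything left taken on trust? Your planned lanes already cover the remaining doubts. The starting extract would reveal a band lost or altered during recovery, while the commercial standard supports the band assignments and would expose a fault already present in the extract.

Dialysis and freeze-drying would work, but add transfers and time for no benefit to this use. Spin concentration adds a membrane to which histones can stick, and leaves HCl to be drawn into the vacuum equipment. The whole acetone precipitation, at about 33 mL, fits in one solvent-compatible tube.

Go with the acetone precipitation and washes as you have described them.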